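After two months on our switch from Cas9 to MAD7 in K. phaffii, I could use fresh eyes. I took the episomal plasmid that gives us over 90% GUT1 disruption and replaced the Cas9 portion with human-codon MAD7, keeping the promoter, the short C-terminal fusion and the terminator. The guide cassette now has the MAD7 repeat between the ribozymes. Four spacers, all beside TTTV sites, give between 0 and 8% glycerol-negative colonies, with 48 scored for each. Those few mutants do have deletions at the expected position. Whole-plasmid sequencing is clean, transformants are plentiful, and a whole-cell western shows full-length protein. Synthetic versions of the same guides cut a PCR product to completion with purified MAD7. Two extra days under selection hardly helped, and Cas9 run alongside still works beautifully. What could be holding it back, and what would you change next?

I suspect the nuclear localisation signal (NLS) first. That short C-terminal fusion is probably SV40, which suits Cas9 but can leave human-codon MAD7 barely editing in K. phaffii, and a whole-cell western can't show where the protein is.

1. The NLS is a poor match. Check your map, then replace SV40 with one C-terminal NLS from K. phaffii's own Set7 protein, which can raise editing severalfold or more. Nucleoplasmin is also poor here, and extra copies may not help.

2. Too little mature crRNA is made. Synthetic guides bypass transcription and processing. Check that the hammerhead's first six bases were redesigned to pair with the MAD7 repeat, since a leftover Cas9 arm would impair cleavage. If they weren't, fix that first. Otherwise, try a repeat-spacer-repeat cassette that MAD7 can process itself.

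3. Activity is low at 28 to 30 °C. If your digest was at 37 °C, repeat it as a time course at growth temperature. If it's much slower, try outgrowth at 32 °C.

The gain with your guides isn't certain, so I'd compare SV40 and Set7 with both guide cassettes, using your best spacer and scoring 48 colonies each beside Cas9. Those four constructs separate the NLS from guide supply and reveal whether both are limiting. Confirm the winner at another locus.

If none improves, try both signals with another human-codon MAD7 sequence, since NLS and coding sequence interact. I'd avoid recoding for K. phaffii, which can abolish editing and reduce transformant numbers. Then check localisation with a GFP fusion and request a published K. phaffii MAD7 plasmid with its validated guide as a benchmark.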